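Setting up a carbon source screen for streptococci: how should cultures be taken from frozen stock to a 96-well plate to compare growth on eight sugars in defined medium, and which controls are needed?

Revive on rich agar, keep preculture in defined medium short, then wash and inoculate into each sugar.

1. Streak frozen stocks on blood agar and incubate overnight at 37°C in 5% CO2.
2. Grow three separate colonies per strain in static Todd Hewitt broth.
3. Dilute 1:50 into defined medium with 0.5% glucose and grow to OD600 0.3 to 0.5. For S. agalactiae, use fresh Todd Hewitt instead, since some defined media can quickly select mutants of the fatty acid synthesis repressor FabT. Avoid overnight broth cultures for pneumococci, which autolyse.
4. Wash twice in sugar-free medium and adjust to OD600 0.2 (1.0 for S. agalactiae, to limit generations).
5. Combine 170 µL sugar-free medium, 20 µL filter-sterilised 5% sugar and 10 µL cells, in triplicate wells.
6. Seal with optical film and read OD600 every 15 minutes for 24 to 48 hours at 37°C, shaking briefly before reads.

Include glucose as the positive control, inoculated sugar-free medium to reveal carryover growth, and an uninoculated blank for each sugar. A strain with a known sugar profile helps validate negatives. One biological replicate of a strain fits comfortably in the inner 60 wells, leaving the perimeter for water to limit edge effects.

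Compare growth rate after the first one or two doublings, lag and maximum OD, and streak late-growing wells to check purity. For S. agalactiae, sequence fabT from inoculum and endpoint populations, looking for mixed peaks. Run a glucose-only pilot first, since many streptococci grow poorly without CO2. If yours do, add 10 to 30 mM fresh sodium bicarbonate and recheck the pH.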